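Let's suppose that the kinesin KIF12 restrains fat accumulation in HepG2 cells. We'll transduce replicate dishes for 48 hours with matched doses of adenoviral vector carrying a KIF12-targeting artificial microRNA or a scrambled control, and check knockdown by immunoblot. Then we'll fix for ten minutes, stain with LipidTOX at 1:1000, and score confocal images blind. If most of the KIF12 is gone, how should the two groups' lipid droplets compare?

If KIF12 restrains fat accumulation, removing it should shift the balance towards storage, so the main question is whether 48 hours allows that to show. The protein takes part of that time to disappear, but HepG2 cells make and store triglyceride readily, and their droplets can change within hours to a day. A late knockdown would probably reduce the difference without erasing it.

Adenoviral transduction can itself alter lipid metabolism, but your dose-matched scrambled vector shares that burden. The preparations would need to differ substantially in infectivity or toxicity to mimic the effect, and nothing here suggests that. Ten minutes of fixation is also fine, provided you use formaldehyde and avoid alcohols or harsh detergents that extract lipid.

You should expect more neutral lipid in the KIF12 knockdown cells, seen as more numerous and probably larger LipidTOX-positive droplets. The scrambled controls should still show some small droplets, as HepG2 cells normally do. Total droplet area or integrated fluorescence per cell will capture the increase better than counts alone, because crowded droplets can merge in the image. The direction follows from your premise, but the size of the increase will have to be measured.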